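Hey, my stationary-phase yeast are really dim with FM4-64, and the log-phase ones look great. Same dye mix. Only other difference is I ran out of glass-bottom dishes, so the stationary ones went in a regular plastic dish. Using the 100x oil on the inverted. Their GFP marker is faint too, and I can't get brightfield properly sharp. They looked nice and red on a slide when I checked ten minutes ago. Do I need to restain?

No, don't restain. The plastic dish is almost certainly the problem. Its bottom is around 1 mm thick, while your 100x oil objective is designed for 0.17 mm glass and has very little working distance. That explains why FM4-64, GFP and brightfield all look bad, and the slide shows that your staining worked.

Move the same cells onto glass:

- For quick pictures, put 2 to 3 µL on a slide, add a #1.5 coverslip, seal the edges, and image with the coverslip facing the objective. If the cells are sparse, spin them down gently first.
- If they drift, use a thin 2% agarose pad or a coverslip coated with 1 to 2 mg/mL concanavalin A. Use their spent medium or glucose-free buffer, because fresh medium will start bringing them out of stationary phase.

Don't focus any further into the plastic, since you could press the objective against the dish. If you're comparing intensity or vacuole shape, mount the log-phase cells the same way, in their own medium, and match exposure settings and chase times.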